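A biochemist fishing for a DNA-binding protein naturally assumes that beads bearing a mutated site will not catch it. Some sticks anyway, and both normal and mutant beads collect a crowd of unrelated proteins. Presence on a bead is therefore poor evidence that a sequence has been recognised.

A fish immunologist likewise expects an absorbent to give back what it soaks up. Yet salmon mucus recovered from cotton reads low for certain immune proteins, probably because they remain on the fibres. Both workers are treating a large surface as inert, when its many weak contacts can add up to a firm hold.

Exercise

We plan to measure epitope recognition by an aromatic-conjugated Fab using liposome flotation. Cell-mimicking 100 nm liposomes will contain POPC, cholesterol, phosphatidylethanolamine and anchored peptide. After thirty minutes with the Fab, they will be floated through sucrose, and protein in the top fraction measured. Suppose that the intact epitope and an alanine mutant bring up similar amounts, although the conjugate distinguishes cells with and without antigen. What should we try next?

Solution

The liposome is a collecting device, like the bead or the cotton, and may carry protein regardless of its peptide. As with the beads, we assay what is retained, so binding would read high and a selective Fab would seem indiscriminate. The immunologist can switch absorbents, but we need realistic lipids, and should cover them instead.

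On giant vesicles, aromatic-conjugated Fabs can bind without epitope, helped by the small-headgroup lipids cholesterol and phosphatidylethanolamine. Cells are probably protected by their glycocalyx, and about 3 mol% PEG2000-lipid restores cell-like specificity. Small liposomes may share the problem, so float peptide-free ones with conjugate and with unmodified Fab, assaying both top and bottom fractions.

If more conjugate rises, titrate DSPE-PEG2000 from 0 to 5 mol%, holding the other lipid ratios fixed. Select the lowest level that reduces it to the unmodified background. Then repeat the original comparison with that coat, where only the intact epitope should bring up appreciable protein.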